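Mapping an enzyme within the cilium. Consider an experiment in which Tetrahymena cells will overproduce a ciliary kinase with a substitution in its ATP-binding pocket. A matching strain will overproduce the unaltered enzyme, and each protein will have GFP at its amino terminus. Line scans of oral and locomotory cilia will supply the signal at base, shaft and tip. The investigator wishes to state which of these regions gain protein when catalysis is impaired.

Begin by making both proteins again with an unrelated monomeric label, such as mCherry. Hold the promoter, linker, fusion site and genetic background constant, and establish that the relabeled wild type retains activity. Scan the four strains side by side at similar expression, then compare mutant with wild type under each label, one region at a time.

A common label is insufficient because a mutant can be sensitive to its tag when the wild type is not. An active Tetrahymena ciliary kinase is enriched at the base with either GFP or mCherry. Its weakened form spreads along the cilium with both, but gathers at the tip only with GFP. This qualitative evidence concerns a single mutant, so each new one needs checking, and additional GFP clones cannot do that job.

When the labels conflict, either could be misleading. The first thing to try is immunostaining the untagged mutant at the same abundance. Include cells without the antigen, since antibody background sometimes marks tips. Meanwhile, describe any conflicting region as tag-dependent, and assign the protein only to regions on which both labels agree.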